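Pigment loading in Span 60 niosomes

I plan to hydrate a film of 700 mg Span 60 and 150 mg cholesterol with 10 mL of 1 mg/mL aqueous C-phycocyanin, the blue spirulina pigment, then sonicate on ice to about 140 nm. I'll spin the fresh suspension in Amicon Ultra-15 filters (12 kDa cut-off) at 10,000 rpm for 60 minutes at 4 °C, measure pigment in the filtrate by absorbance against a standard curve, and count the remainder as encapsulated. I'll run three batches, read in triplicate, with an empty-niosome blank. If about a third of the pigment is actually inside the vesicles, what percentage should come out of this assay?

The assay should report close to 100% encapsulation, even though the true figure is about 33%.

The calculation works only if free pigment passes through the membrane while the vesicles stay behind. A small dye could do that, but C-phycocyanin is a protein with covalently attached chromophores. Its individual subunits are roughly 17–20 kDa, already above your 12 kDa cut-off, and in solution it mostly forms trimers and hexamers of roughly 110 and 220 kDa. The filter will therefore retain free pigment along with the niosomes.

Of your 10 mg, about 3.3 mg will be inside vesicles and 6.7 mg outside, but almost none will reach the filtrate. You will collect a nearly colourless liquid and count all the missing pigment as trapped. Any sticking to vesicle surfaces adds little to an error that is already almost complete. The three batches will agree closely, and the empty-niosome blank cannot expose the problem because it contains no pigment.

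You can confirm this by spinning pigment solution alone through the same filter, where it should also appear almost fully encapsulated. For the real measurement, separate vesicles from protein on a size-exclusion column such as Sepharose CL-4B, or pellet them by ultracentrifugation under conditions that leave free phycocyanin in the supernatant. Measure the free pigment near 620 nm, and check recovery using empty niosomes spiked with a known amount of it.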